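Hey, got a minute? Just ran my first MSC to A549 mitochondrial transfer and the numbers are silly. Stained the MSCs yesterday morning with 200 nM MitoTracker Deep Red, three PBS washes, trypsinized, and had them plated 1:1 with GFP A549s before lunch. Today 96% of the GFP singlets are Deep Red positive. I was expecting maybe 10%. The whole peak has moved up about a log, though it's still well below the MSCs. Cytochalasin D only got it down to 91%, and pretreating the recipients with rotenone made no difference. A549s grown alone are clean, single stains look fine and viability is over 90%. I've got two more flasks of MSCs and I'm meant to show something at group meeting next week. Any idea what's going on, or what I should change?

That looks like dye leaking from the MSCs, since the whole peak shifted and cytochalasin barely helped. Donors keep releasing dye after rinsing, so they need about a day of washout before plating. Real transfer could be hidden underneath.

1. Stain one flask the day before with 25 to 50 nM dye. Rinse with PBS, wash five times with medium and leave attached in dye-free medium at least overnight, ideally 24 hours. Rinse, trypsinize and wash the pellet twice.
2. MSCs may need a different interval, so compare co-culture with A549s given stained MSC conditioned medium (24 hours, 0.2 µm filtered), a 0.4 µm transwell, and cells mixed just before acquisition. A shift with filtered medium strongly supports continued leakage. Read at 4 to 6 and 24 hours, gating against matched transwells.
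3. Save the other flask for lentiviral mito-mCherry, or detect donor mtDNA variants in sorted recipients, since dye may still cross cell contacts.

For group meeting, show the histogram overlays with those controls, and call the 96% dye uptake.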